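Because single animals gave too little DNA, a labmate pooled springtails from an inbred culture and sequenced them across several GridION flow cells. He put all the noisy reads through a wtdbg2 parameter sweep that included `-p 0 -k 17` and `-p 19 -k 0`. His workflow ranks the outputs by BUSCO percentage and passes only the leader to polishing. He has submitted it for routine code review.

The ranking step needs changing, because percentages conceal which genes each run found. Plain and homopolymer-compressed seeds can assemble different parts of a genome successfully, so a loser may fill the leader's gaps. Retain the best run of each seed type, list the BUSCO genes complete only in the weaker, and check alignments for bridged breaks. When either turns up, run quickmerge with the leader as query. Adopt the result only if, at matched polishing, it is more complete and contiguous than both, without inflated size or duplication.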